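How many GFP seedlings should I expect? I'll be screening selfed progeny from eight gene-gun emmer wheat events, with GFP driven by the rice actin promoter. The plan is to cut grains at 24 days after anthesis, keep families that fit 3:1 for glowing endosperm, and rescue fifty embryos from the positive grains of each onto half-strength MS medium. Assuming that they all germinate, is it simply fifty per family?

Getting to fifty involves an inference from the storage tissue to the plant beside it. Their common origin is good grounds for expecting the same genes, but weaker grounds for expecting the same output, since expression can differ between tissues. Calling a promoter constitutive doesn't guarantee its behaviour in every insertion.

Which way the difference runs has to be learned from the material. In bombarded emmer, it is usually a glowing endosperm with a dark embryo, and less often the reverse. This might reflect silencing or the triploid endosperm's dosage, but the cause hasn't been established. Fifty is therefore your ceiling, and you could easily mistake the missing positives for sorting errors.

For rough planning, expect 45 per family, but don't expect any particular family to give 45. Many will be close to fifty, some will be well short, and an occasional event gives zero. Your 3:1 filter won't remove the problem, as roughly a fifth of the events that pass it segregate differently in embryos.

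To get a real forecast, use the first spikes of each event. Plate embryos from positive and negative grains on a numbered grid, record each endosperm, and score the seedlings a few days later. With a grains glowing in both tissues and b in endosperm alone, that event's forecast is 50 × a/(a+b). Run PCR on dark seedlings if you need to know whether they carry the insert. Keep several events going, and count a plant as expressing only when the seedling itself glows.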